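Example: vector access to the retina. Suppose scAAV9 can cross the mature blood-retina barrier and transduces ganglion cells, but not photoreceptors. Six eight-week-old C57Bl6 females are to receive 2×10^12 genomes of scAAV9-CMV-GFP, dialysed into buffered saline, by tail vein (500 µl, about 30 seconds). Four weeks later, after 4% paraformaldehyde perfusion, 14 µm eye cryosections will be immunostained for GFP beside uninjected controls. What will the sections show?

My first thought is that systemic AAV9 delivery to neural tissue works most readily in newborns, where barriers are immature and a small body makes the dose generous. Adult barrier crossing is granted here, so I need only ask whether enough vector arrives. In a roughly 20 g mouse, this dose is about 10^14 genomes per kilogram, which is substantial even after liver uptake. The self-complementary genome and four-week wait should allow ample expression.

I do pause at 500 µl, which is roughly a third of the blood volume. Could pressure force vector into the retina? Hydrodynamic delivery uses about 2 ml in five to seven seconds and acts mainly on the liver. This injection is a quarter of that volume at about a twentieth of the rate, so I wouldn't expect it to change the retinal pattern.

Next I ask whether perfusion and GFP staining, routine in brain, carry over to the eye. They rely on fixative reaching the cells and on a readable background. The inner retina is well vascularised, so soluble GFP should be fixed in place. Outer segments and pigment epithelium autofluoresce, and melanin can mask signal at the back of the eye, but ganglion cells lie well away from these layers. The uninjected sections will show that background.

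I therefore expect scattered GFP-positive cell bodies in the ganglion cell layer, with labelled axons in the nerve fibre layer and probably the optic nerve. The photoreceptor nuclei of the outer nuclear layer should lie in an essentially unstained band, and controls should show no specific signal. Some other inner retinal cells or ciliary body may also label. Since the ganglion cell layer also contains displaced amacrine cells, RBPMS or Brn3a co-staining would confirm the identity of individual positive cells.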